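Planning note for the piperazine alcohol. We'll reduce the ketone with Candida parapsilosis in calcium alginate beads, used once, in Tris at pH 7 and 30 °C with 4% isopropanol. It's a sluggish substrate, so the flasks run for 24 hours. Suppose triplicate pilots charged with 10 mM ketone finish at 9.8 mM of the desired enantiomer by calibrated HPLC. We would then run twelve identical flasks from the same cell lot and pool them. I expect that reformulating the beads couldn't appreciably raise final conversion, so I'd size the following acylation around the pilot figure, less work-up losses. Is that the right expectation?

At 9.8 mM from a 10 mM charge, you have a 98% assay yield of the enantiomer you want. Even perfect beads could add only 0.2 mM, which is probably close to the uncertainty of the measurement.

Could the beads be hiding something worth recovering? Alginate is a polyanion, and a piperazine may be partly protonated at pH 7, so binding of substrate or product is plausible. But appreciable binding would show up as missing product in solution, and you have accounted for nearly all of it. Diffusion through the gel might slow this sluggish substrate, yet the reaction is essentially finished at 24 hours, so smaller beads could only get you there sooner. Equilibrium and cofactor recycling look comfortable as well, since 4% isopropanol is about 0.5 M, roughly a fiftyfold excess.

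Might the number itself mislead? Evaporation or water exchange with the beads can shift concentrations somewhat, but nothing here suggests an effect large enough to disguise a poor conversion at 30 °C. You are also measuring the desired product against a calibration, so ketone disappearing by another route can't be mistaken for success.

As for carrying the result forward, twelve identical flasks keep the pilot's mixing and aeration, and the common cell lot removes the main biological variable. Single use rules out decline on recycling, and Tris avoids the calcium stripping that phosphate or citrate would cause.

Yes, given those pilots, I'm confident your expectation is right. Keep the beads as they are and size the acylation on the pilot figure, less work-up losses.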